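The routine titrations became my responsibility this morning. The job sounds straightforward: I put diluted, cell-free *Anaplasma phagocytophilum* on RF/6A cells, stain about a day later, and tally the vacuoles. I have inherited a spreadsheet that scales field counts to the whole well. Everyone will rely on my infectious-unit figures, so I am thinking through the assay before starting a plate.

My tally only works if every founding vacuole is still there and no descendants have joined it. With exocytosis starting at about 18 h, neither condition holds by 26 h, and I would report perhaps a quarter of the real titer. No spreadsheet multiplier can reliably repair that.

I therefore need an alarm for hour 16, when I will add chloramphenicol (105 µM) throughout the plate to prevent release. It stays until I fix at hour 24. Since strains may differ, I will inspect for emptied vacuoles and tiny satellite ones, which would suggest my block was late or ineffective.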